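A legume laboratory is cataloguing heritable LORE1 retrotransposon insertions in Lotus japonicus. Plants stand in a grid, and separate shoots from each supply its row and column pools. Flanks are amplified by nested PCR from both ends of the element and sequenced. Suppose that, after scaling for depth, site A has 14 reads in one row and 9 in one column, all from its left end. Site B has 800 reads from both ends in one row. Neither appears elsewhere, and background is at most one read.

Question 1. Which site is probably heritable?

Site A is, because it exceeds background in one row and one column sampled from separate shoots. Site B lacks that replication and may be somatic.

Question 2. Why accept so few reads and a missing end?

PCR compounds efficiency differences between junctions, even within one insertion. Recovery varies enormously between junctions but repeats across pools.

Question 3. What rule follows?

Sum both ends and require detection on both axes, without demanding two junctions or typical abundance. Confirm inheritance in progeny, including weak calls.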